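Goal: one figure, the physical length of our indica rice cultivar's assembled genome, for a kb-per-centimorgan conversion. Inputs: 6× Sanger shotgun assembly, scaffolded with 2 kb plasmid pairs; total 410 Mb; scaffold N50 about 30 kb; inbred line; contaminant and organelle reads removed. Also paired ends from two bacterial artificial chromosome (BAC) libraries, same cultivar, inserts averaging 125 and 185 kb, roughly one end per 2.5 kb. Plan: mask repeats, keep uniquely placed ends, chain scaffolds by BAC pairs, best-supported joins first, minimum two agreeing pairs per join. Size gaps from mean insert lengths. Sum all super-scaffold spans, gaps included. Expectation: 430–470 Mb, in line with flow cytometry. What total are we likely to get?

The 410 Mb starting total seems reasonable. Inbreeding limits duplicated haplotypes, and contaminants and organelles have been removed. Masking repeats and requiring two agreeing pairs should suppress false joins. One end per 2.5 kb implies about 85,000 clones, or thirtyfold physical coverage, so many links should survive filtering.

The relative sizes are more troubling. Inserts of 125 and 185 kb are four to six times the scaffold N50. Two adjacent 30 kb scaffolds cannot even hold both ends of a typical clone. The best-supported partner will therefore often lie several scaffolds away, and the join will contain a correctly estimated gap of roughly 100 kb.

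Most of the DNA in that gap is already assembled in other scaffolds. The plan has no step that puts them inside it, so they remain separate or form other chains across the same region. Summing spans then counts that region repeatedly, even if every join is correct.

The excess could be large. Half the assembly lies in scaffolds of at least 30 kb, probably about 4,000 of them. A 30 kb scaffold carries around twelve BAC ends before masking, so thousands of joins are plausible. Just 3,000 joins with 100 kb gaps would add 300 Mb, whereas flow cytometry leaves room for only 20–60 Mb of missing sequence. Modest errors in mean insert length matter little beside this.

I would expect roughly 700 Mb to over 1 Gb, depending on how many joins succeed, with kb per centimorgan inflated in proportion. The summed spans should not be used as planned. Instead, position scaffolds jointly from the BAC distances, allowing them to fill gaps and merging interleaved chains, then count each interval once. Check that total against flow cytometry before using it for the conversion.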